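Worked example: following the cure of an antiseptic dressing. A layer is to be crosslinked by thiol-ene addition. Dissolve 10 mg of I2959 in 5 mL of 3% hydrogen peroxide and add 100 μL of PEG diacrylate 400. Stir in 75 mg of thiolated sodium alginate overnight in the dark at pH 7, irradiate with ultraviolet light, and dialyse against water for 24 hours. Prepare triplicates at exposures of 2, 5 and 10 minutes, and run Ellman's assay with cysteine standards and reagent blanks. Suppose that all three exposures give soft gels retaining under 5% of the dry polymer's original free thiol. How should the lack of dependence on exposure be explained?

The obvious reading is that thiol-ene addition finishes within two minutes. However, Ellman's assay shows only that thiols have disappeared, and oxidation also removes them. Here 3% peroxide is about 0.9 M, against roughly millimolar thiol. At pH 7, that excess should oxidise most thiols within minutes, giving disulfides and some higher oxidation products, and it has all night to act. A soft gel can still form through disulfides and photopolymerisation of the diacrylate itself.

Exposure therefore makes no difference because the thiols were gone before irradiation, and the result does not demonstrate thiol-ene curing. Confirm this with an unirradiated sample, then repeat in peroxide-free buffer, adding the antiseptic after curing.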